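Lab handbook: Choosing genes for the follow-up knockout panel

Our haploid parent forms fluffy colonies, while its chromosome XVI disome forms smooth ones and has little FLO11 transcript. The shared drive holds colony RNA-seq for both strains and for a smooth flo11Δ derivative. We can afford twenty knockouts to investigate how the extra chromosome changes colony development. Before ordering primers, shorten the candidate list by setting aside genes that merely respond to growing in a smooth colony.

1. Keep candidates shared with flo11Δ for now. That deletion alters many genes, including FLO11's own regulators, so filtering on it could discard causes of smoothness.
2. Profile two cis3Δ isolates alongside the other strains. Confirm that they are smooth and largely retain FLO11 expression, because this control is not established across backgrounds.
3. Set aside only genes that change similarly against the parent in every smooth strain. Expect few, since losing structure can have little effect.
4. Choose knockouts from the remainder, keeping regulators such as TEC1 eligible.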